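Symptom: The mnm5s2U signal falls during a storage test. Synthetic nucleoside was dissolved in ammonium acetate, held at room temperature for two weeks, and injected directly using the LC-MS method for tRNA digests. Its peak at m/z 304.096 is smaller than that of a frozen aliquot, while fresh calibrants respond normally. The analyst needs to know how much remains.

A hasty report might blame hidden digestion products and wrongly dismiss a real loss. That explanation applies when Benzonase, venom phosphodiesterase I and alkaline phosphatase release mnm5s2U from RNA, where some can emerge as an unidentified product 154 Da heavier, near m/z 458.1. This sample began as free nucleoside and was never digested.

Use ordinary calibration. Read both aliquots against the fresh curve and calculate percent remaining as 100 × stored concentration/frozen concentration. Confirm with replicate vials, and replace the working solution if it falls outside your tolerance.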